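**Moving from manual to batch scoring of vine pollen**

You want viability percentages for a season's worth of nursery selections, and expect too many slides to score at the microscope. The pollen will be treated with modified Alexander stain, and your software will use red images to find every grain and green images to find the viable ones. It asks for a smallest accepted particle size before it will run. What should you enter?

The usual choice is one value that keeps aborted grains, but this can also admit small fuchsin-stained blobs. They show only in green, pushing viability upward when counted.

**Fix:** Measure your grains and enter two values. Let red include aborted grains, and stop green just short of the smallest viable grain.

**Check:** Run each selection's sample images both ways, including those with most blobs. Review the rejected objects and compare with hand counts. Back off if viable grains are rejected, and hand-count samples where blobs persist. Otherwise, keep the higher green value if it agrees better.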